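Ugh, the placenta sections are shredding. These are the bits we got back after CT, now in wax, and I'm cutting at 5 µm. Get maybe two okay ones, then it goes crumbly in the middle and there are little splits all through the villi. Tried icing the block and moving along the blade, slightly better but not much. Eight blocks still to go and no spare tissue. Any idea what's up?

My bet is that the tissue is dry and brittle. Placenta is full of blood, which hardens badly, and CT staining, long ethanol storage or drying during the scan can make it worse. Try soaking before you reprocess anything, and experiment only on the block you've started.

Look at the face first. Hard, dark and powdery suggests the first cause below, while soft, white or sunken in the middle suggests the second.

1. If it's overdried, put the exposed face in contact with ice water for 20–30 minutes, since chilling alone won't rehydrate it. If that isn't enough, try 5–10 minutes on gauze wet with about 1% ammonia or diluted fabric softener, then rinse and chill. Cut slowly at 4 µm with a fresh blade and everything clamped tight. Collect the first sections, because the soak only reaches a little way, and resoak every few. A better ribbon after soaking pretty much confirms it.

2. If the centre is poorly infiltrated, soaking will make it mushier, and it may smell of solvent. Melt it down, give it two or three hour-long changes of fresh wax at 60 °C, under vacuum if possible, and re-embed. If it's still soft, go back through xylene to absolute ethanol and process forward again. Avoid this for brittle tissue, which it will harden further.

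3. If it feels gritty and scratches recur in the same place, it's probably calcification, which would show as bright specks on the CT. Surface decalcify for 10–15 minutes and rinse, using EDTA for longer if you need immunostaining or nucleic acids.

If it still crumbles, use tape transfer, or ask histology to cut it. Float sections briefly at about 40 °C onto charged slides so the splits don't spread.

Before touching the other eight, ask the CT people which stain they used and whether the pieces dried out. Their scans can also show how little you need to trim.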